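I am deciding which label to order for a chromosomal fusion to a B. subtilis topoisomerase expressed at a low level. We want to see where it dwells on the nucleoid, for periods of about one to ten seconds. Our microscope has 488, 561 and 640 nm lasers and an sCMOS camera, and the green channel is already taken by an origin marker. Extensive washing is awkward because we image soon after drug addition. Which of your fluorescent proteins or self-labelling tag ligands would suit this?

I would make a HaloTag fusion and order the JFX554 HaloTag ligand, with JF549 as a good substitute. Both work with your 561 nm laser, leave the green channel free, and last much longer than fluorescent proteins, which matters for ten-second dwells. You can label and wash before adding the drug, because the attachment is covalent.

As a starting protocol:

1. Tag the native locus through a flexible linker, trying the C terminus first. Check growth, drug sensitivity and fusion integrity on a blot.
2. Label growing cells with about 1 to 10 nM ligand for 15 to 30 minutes, titrating until you see only one or two spots per cell. Treat an untagged strain identically to measure background.
3. Wash two or three times in warm medium, allow about ten minutes of recovery, then add the drug. Include it in the agarose pad too.
4. Use inclined illumination at low power with 200 to 500 ms exposures, so that diffusing molecules blur while bound ones remain sharp. Image the origin marker before or after the movie, since 488 nm light adds bleaching and phototoxicity.
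5. Measure bleaching with a stably bound HaloTag control or fixed cells, and repeat at two or three frame intervals. Aim for a bleaching lifetime several times your longest dwell.

If you cannot wash at all, try JF635 HaloTag ligand at 640 nm. It is largely dark until bound, although labelling in your cells may need more time or dye. JFX650 is a brighter far-red choice when you can prewash and autofluorescence at 561 nm is troublesome.

Should the HaloTag fusion prove nonfunctional, try the other terminus and then SNAP-tag, which generally labels more slowly. mScarlet-I avoids dye handling and is fine for overall localisation, but bleaching will cut the longer dwells short.

Topoisomerase poisons can trap the enzyme for much longer than ten seconds, so if your drug is one, add a series with frames several seconds apart.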